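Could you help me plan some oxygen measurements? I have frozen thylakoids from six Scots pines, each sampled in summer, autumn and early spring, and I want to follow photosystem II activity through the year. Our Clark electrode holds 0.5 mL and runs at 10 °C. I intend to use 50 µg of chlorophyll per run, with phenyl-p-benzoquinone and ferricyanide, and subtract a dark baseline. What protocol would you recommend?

Most importantly, begin every run at zero oxygen. In air-saturated buffer, pine thylakoids consume oxygen under illumination despite your acceptors, and dark subtraction misses this. It can cut summer traces short and reverse spring ones, exaggerating the seasonal loss.

1. Use 50 mM HEPES-KOH (pH 7.5), 5 mM MgCl₂ and 100 mM sorbitol, with 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. Freeze-thawed membranes need no uncoupler.
2. Close the calibrated chamber and bubble nitrogen through a needle until it reads zero.
3. Add your sample in darkness. This lets oxygen back in, so continue bubbling to zero again, roughly ten seconds.
4. Stop the gas, seal without bubbles, and immediately give 60 seconds of light.
5. Take an early linear slope in nmol/mL/min, before evolved oxygen feeds much uptake, and correct for drift. Multiply by 0.5 × 60 ÷ 50 for µmol O₂ per mg chlorophyll per hour.

Handle all seasons identically, and report rates and 60-second yields as net values. The evidence for purging is still slim, so include matched aliquots in air, where lower or falling traces indicate interference.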